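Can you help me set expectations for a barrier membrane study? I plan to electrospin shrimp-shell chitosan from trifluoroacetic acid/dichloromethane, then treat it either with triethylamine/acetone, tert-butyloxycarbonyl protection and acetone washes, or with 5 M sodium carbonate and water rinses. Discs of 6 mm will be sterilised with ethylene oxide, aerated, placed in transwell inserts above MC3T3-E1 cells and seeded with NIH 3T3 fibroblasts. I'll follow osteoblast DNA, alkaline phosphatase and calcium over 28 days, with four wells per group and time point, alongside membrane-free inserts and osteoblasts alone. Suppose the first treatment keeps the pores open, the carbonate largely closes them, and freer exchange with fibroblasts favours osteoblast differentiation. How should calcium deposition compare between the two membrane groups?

Calcium deposition should be higher under the triethylamine/tert-butyloxycarbonyl membranes than under the carbonate-treated ones. Open pores allow more exchange of soluble factors with the fibroblasts, which on your assumption promotes differentiation. Expect alkaline phosphatase to separate first, at roughly one to two weeks, and calcium to differ most clearly at days 21–28 in mineralising medium. The open-pore group should lie nearer the membrane-free inserts with fibroblasts, and the carbonate group nearer osteoblasts alone.

Shrimp chitosan can carry endotoxin, which ethylene oxide does not reliably remove. To overturn this ranking, though, one membrane would have to release an active dose, substantially more than the other, over weeks. Both come from the same chitosan and go through strong acid, base and washing. Each disc weighs roughly a milligram or less, chitosan tends to bind endotoxin, and medium changes dilute anything released before mineralisation gets going. That makes it an unlikely driver of the difference.

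Report calcium both per well and per unit DNA, so that greater differentiation can be distinguished from greater cell number.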